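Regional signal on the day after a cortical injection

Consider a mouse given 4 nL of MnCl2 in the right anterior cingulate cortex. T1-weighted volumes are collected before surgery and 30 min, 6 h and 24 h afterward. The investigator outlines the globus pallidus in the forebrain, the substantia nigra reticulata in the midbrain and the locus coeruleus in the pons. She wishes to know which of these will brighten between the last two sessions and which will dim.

The expected answer is that the locus coeruleus, the farthest of the three, dims while the two nearer nuclei brighten.

Ordering them by distance fails because the journey is short. Arrival time is path length divided by speed, and 8 mm at about 5 mm/h takes only 1.6 h. What matters overnight is whether delivery keeps pace with removal. A nanoliter deposit is nearly exhausted within a day, leaving direct targets such as the locus coeruleus with dwindling input. The pallidum and nigra lie beyond the heavily loaded striatum, which may keep passing manganese to them across synapses.

To test this, register and intensity-normalize the volumes, and draw bilateral regions about 0.3 mm wide. Express each mean, S, as 100 × (S(t)/S(30 min) − 1), which discounts early diffusion. Contrast the two delayed sessions using a mixed model with a random effect for mouse. Verify that the deposit faded, and inspect the adjacent fourth ventricle for spillover.

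The relay explanation remains tentative, and two delayed images cannot locate a true peak.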